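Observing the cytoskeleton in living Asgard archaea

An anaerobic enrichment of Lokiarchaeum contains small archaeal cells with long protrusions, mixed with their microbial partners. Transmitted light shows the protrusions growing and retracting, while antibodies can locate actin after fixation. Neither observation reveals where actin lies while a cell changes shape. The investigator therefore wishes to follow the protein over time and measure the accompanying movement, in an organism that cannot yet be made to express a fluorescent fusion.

Choose a dye by its demonstrated labelling of the organism, since advantages in eukaryotes do not predict performance here. In Ca. Lokiarchaeum ossiferum, original SPY650-FastAct labels bodies and protrusions, whereas its relatives FastAct_X and SiR-actin give very little signal. This ranking is qualitative and needs checking in other lineages.

Take a late exponential or stationary culture in which the target exceeds a million cells per millilitre and 20% of the population. Add the stock at 1:1,000, seal anaerobically in an uncoated glass chamber, and incubate for at least three hours. Record under anoxic gas near 22 °C, exciting at 640 nm every 10–30 seconds. Bacteria and unstained cells should be dark, and swinholide A at 100–250 ng/ml should weaken the signal.

The dye roughly halves protrusion growth speed, so its role is to locate actin. Obtain native rates from phase contrast movies of unstained cells from the same culture. Align on the cell body, draw kymographs, and divide length change by time. Report the stained-to-unstained speed ratio as a measure of the disturbance.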